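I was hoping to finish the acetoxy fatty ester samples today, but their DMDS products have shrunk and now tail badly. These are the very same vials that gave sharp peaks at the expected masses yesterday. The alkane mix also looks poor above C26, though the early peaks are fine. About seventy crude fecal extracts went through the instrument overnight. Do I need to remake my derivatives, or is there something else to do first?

Don't remake them yet. Your best bet is a dirty inlet after those seventy fecal extracts. The vials were good yesterday, and degraded derivatives wouldn't explain the poor alkanes. Nonvolatile residue holds back high boilers while letting early peaks through.

Cool the inlet and fit a fresh deactivated liner, O-ring and septum, plus a new inlet seal if yours has one and it looks dirty. Check for leaks, purge with carrier for 10 to 15 minutes before heating, then run a solvent blank and the alkane mix.

If the late alkanes still tail, residue has probably reached the column. Trim 30 to 50 cm from the inlet end and bake for 30 to 60 minutes within its isothermal limit. Trim first so you don't drive the dirt further in, and adjust any SIM windows for slightly earlier retention.

If that fails, look for a cold spot by checking the inlet and transfer line temperatures and column insertion depth. After that, take off another meter or replace the column.

Meanwhile, keep the derivatives in the freezer with fresh caps. Once the alkanes recover, reinject one of yesterday's vials and carry on if it matches. Only consider remaking them if it still looks poor. Next time, run the fecal extracts last and change the liner afterward.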